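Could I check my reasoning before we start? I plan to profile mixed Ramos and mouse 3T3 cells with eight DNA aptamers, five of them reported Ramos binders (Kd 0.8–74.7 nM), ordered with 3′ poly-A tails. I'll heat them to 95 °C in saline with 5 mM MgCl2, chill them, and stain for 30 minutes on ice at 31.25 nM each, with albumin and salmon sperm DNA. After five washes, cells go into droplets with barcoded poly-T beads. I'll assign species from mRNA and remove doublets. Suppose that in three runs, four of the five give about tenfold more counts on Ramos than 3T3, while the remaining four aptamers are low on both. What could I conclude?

I'll follow an aptamer from tube to count. It first refolds with its tail attached, and that tail could pair with a T-rich stretch or obstruct binding. But this would mainly remove signal, and four aptamers still discriminate tenfold, so it cannot have disabled those. It remains a possible explanation for the fifth.

During staining, each aptamer binds its target, sticks nonspecifically or stays free. Ice limits uptake and nuclease activity, and the blockers reduce sticking. At 31.25 nM, the reported affinities imply roughly 30% to 97% occupancy. Five washes then remove free molecules, along with bound ones that dissociate quickly, so a real binder could be left behind here.

In the droplet, the survivors must be captured, copied and sequenced. Those efficiencies vary by sequence, but largely cancel when I compare the same aptamer between cell types. Free aptamer enters droplets of both types, which should shrink the contrast. Could Ramos cells simply retain more DNA, perhaps because some are dead? That would need to be a tenfold effect sparing the other four aptamers, including all three presumed controls, which is unlikely. Species assignment from mRNA is independent of aptamer counts, and removing doublets limits mixing.

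I would conclude that four tailed aptamers reproducibly bind Ramos in preference to 3T3 and can be read alongside single-cell transcriptomes. The fifth reported binder was not detected under these conditions, which does not disprove its binding. The counts do not rank affinities or establish specificity against other human cells.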